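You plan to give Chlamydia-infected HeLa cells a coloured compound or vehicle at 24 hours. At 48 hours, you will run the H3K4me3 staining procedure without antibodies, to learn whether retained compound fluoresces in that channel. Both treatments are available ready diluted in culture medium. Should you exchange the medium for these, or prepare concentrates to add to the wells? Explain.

An exchange subjects the controls to a substantial intervention. That can conceal an effect when the intervention shifts the measured quantity the same way as the treatment. In these cells, fresh medium at 24 hours partly suppresses histone hypermethylation at 48, leaving less for a compound to reduce.

For that to mislead, however, the signal must report methylation. These wells receive no antibodies, so the amount of H3K4me3 contributes nothing to their fluorescence. Refeeding may well lower the mark, but that cannot make the compound appear fluorescent or dark.

Use the ready-made media, since concentrates would add work without improving this answer. Exchange equal volumes in compound and vehicle wells, fix and wash them alike, and compare their nuclear fluorescence at the exposure intended for H3K4me3 imaging.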